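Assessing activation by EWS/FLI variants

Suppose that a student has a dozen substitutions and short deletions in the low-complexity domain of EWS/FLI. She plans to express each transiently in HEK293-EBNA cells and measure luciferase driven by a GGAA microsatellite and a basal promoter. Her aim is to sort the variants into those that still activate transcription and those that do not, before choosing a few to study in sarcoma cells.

The screen needs a native promoter beside the isolated repeat, because the repeat alone can discard a partly active protein. The mutant DAF appears nearly dead on the repeat but equals wild type on the NR0B1 promoter in these cells. In A673 sarcoma cells, it activates about half as many microsatellite targets as wild type and fails to restore colony formation. Other variants may differ, so each is tested on both reporters.

1. Clone about 1.6 kb of native promoter, including the microsatellite and transcription start site, into a promoterless firefly vector. Clone the same repeat alone before a basal promoter.

2. Make a repeat-free version of each. Attribute induction to the microsatellite only if deleting it reduces the response.

3. Transfect each variant with a Renilla control, alongside wild type, empty vector and an EWS-domain deletion. Confirm comparable protein levels.

4. Calculate fold induction, F, as firefly/Renilla divided by the same ratio for empty vector. A reasonable convention scores activity as (F_mutant − 1)/(F_wild-type − 1) and sets the inactive range from replicate variation in the domain deletion. Keep the two reporters' scores separate.

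5. Before claiming wild-type strength on the native promoter, titrate variant and wild type at matched protein levels. Agreement only at high doses suggests that saturation is concealing a weaker activator.

6. Measure endogenous activity. One workable route is depletion and rescue, which bench experience finds reliable only in A673. Deliver shRNA on day 1, introduce the variant on day 5 and harvest for RNA sequencing on day 16. Examine many targets against wild-type rescue, which itself restores only about three quarters of them. Test transformation separately in soft agar.

The student should carry forward variants that work on either reporter, and should call none fully functional on its native-promoter signal alone.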